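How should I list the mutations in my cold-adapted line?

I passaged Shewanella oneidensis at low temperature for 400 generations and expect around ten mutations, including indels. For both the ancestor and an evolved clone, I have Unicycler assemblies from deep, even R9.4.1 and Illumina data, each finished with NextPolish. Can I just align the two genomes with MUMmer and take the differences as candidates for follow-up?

Repolish both Unicycler assemblies first, running medaka once with the appropriate basecaller model and then NextPolish up to four times. Your present genomes could each carry dozens of errors, probably where short reads map poorly, and these could outnumber your real mutations.

Medaka repairs such sites while adding up to thousands of errors, mostly homopolymer indels, which NextPolish then strips out. Align only the fully polished genomes. A few errors per genome will probably remain, so verify each candidate in the nanopore and Illumina reads from both strains.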